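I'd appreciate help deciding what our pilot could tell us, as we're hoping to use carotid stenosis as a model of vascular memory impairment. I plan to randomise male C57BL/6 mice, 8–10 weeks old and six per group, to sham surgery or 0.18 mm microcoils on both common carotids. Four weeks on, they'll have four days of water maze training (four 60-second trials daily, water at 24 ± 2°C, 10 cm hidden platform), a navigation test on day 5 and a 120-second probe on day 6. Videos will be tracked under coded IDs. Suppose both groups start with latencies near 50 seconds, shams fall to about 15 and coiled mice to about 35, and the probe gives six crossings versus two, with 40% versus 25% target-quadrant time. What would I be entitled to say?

The water maze infers memory from swimming, and its measures depend on swimming ability to different degrees. Latency reflects both the route and the speed, and platform crossings depend partly on how much distance a mouse covers. The percentage of probe time in the target quadrant mainly reflects where it chooses to search, with 25% expected by chance.

After carotid surgery, it is reasonable to ask whether the coiled mice are simply slower or less motivated. For speed alone to turn 15 seconds into 35, they would have to swim at less than half the sham pace, a gross impairment four weeks after a procedure that usually leaves locomotion largely intact. Similar starting latencies offer only modest reassurance, since 50 seconds is close to the trial ceiling. The probe is more telling. A slow mouse that remembered the location would cross it less often, but would still concentrate its search there, and 120 seconds gives it ample time to arrive. Your coiled mice show no preference at all, although their improvement from 50 to 35 seconds indicates that they swim and take the escape when they find it. Slowness does not explain that pattern, and the speeds and path lengths from your tracking can be reported alongside it.

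Provided the differences hold up against the variation between animals, you could say that bilateral carotid stenosis impaired spatial learning and memory performance in the water maze at four to five weeks in young male C57BL/6 mice. Shams learned the location and favoured it in the probe, while coiled mice improved less and searched at chance. Analyse training with a repeated-measures model, using the mouse as the unit, and give confidence intervals, since six per group will estimate the effect size only loosely. That would be a successful pilot and a sound reason to take the model into a larger study.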